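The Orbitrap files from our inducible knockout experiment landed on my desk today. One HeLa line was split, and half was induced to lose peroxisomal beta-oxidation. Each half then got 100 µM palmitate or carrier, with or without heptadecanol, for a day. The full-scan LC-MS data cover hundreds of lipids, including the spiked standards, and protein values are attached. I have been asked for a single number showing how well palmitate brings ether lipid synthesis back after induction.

With this much coverage, my instinct is to total every labeled ether lipid. But better mass resolution cannot fix a sum of things that respond differently. I expect palmitate to restore ether phosphatidylethanolamine (PE) almost completely in the deficient cells and leave their ether phosphatidylcholine (PC) where it was. In uninduced cells, labeled ether PC should drop markedly. A total would mute the fold recovery while making the control easier to reach.

So my number will come from PE(O-39:7). I will take its area over that of PE(14:0/14:0), multiply by the amount spiked, divide by mg protein, and remove the matching no-heptadecanol background. Then I will divide the induced cells' palmitate value by their carrier value, provided the latter is reliably above zero.

Beside that ratio I will show the underlying levels in arbitrary units, including both uninduced conditions. PC(O-37:4), processed against PC(14:0/14:0), gets its own panel.

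My expectation rests on thin evidence, covering one cell type, dose and time. The full scans let me check whether other labeled ether PE species follow my marker.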